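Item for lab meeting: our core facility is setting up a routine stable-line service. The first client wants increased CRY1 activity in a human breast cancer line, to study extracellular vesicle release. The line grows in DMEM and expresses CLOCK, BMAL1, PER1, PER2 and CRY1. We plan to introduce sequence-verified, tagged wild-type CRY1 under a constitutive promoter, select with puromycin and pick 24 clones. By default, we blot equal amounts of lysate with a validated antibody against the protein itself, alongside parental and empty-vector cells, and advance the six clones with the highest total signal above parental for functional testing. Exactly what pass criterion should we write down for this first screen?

The blot registers the sum of endogenous and introduced CRY1 at the moment of harvest. The client needs increased activity, so the first step is to ask whether ranking that sum also ranks repression of CLOCK–BMAL1.

Some concerns fall away quickly. The antibody is validated, the construct is sequence-verified, and empty-vector cells account for the general effects of selection. None of these, however, establishes that the tagged protein works in a particular clone.

The difficulty is that CRY1 represses its own gene, and this line expresses the components of that loop. Active transgenic protein should lower endogenous CRY1, so a useful clone may show a total close to parental. It should also lower the PER proteins, which influence CRY1 stability. Conversely, a poorly functioning fusion leaves endogenous production intact and adds its own signal on top. A high total could also come from clonal variation or from harvest near the circadian peak, since a medium change can synchronize cells. Very strong expression would overwhelm these effects, but nothing stated guarantees it. The default could therefore discard active clones and favour less active ones.

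Detecting the tag establishes that the transgene is expressed. Establishing activity requires an output of the loop, and PER2 mRNA is a direct one. Sampling twice, twelve hours apart, and averaging largely cancels a daily oscillation. For 24 clones, this is a modest amount of qPCR compared with vesicle experiments on the wrong six.

The written criterion should be: a clone passes if it shows full-length tagged CRY1 and its normalized PER2 mRNA, averaged over two harvests twelve hours apart, falls below the range of replicate parental and empty-vector cultures handled identically. Up to six passing clones advance, ranked by repression. Total CRY1 is recorded but does not decide the outcome, because it carries a real risk of selecting for abundance without increased activity.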